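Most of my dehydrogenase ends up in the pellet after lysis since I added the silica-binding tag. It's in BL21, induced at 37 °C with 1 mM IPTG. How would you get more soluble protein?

I'd first induce cooler and more gently, because 37 °C with 1 mM IPTG favours inclusion bodies. Grow to an OD600 of about 0.6, cool to 18 °C, add 0.1 mM IPTG and leave for 16 to 20 hours.

The tag may also be pulling folded protein into the pellet, since many silica-binding tags are strongly cationic and stick to DNA and cell debris. To tell which, resuspend some existing pellet in buffer with 1 M NaCl for 30 minutes, spin, and check the supernatant by gel and assay. Released activity points to sticking, while protein that stays behind suggests inclusion bodies.

1. If salt releases it, lyse at pH 7.5 to 8 with 0.5 to 1 M NaCl. Any nuclease treatment works best before adding the salt. Avoid polyethyleneimine clarification, as the residue competes for silica.
2. If it remains insoluble at 18 °C, add 10% glycerol to the lysis buffer and try coexpressing GroEL and GroES. For a zinc-dependent enzyme, add about 0.1 mM zinc sulfate to the medium.
3. If that fails, move the tag to the other terminus with a flexible linker, since it may disrupt subunit assembly, or add a SUMO or MBP fusion.

Screen in 10 mL cultures beside the untagged enzyme, and choose by soluble activity per millilitre of culture.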